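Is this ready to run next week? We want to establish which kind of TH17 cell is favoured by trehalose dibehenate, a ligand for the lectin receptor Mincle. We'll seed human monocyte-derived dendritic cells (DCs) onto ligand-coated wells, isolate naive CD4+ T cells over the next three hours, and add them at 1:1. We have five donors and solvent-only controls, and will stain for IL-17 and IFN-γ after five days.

One interval in your plan, between stimulating the first cell type and introducing the second, is set by how long the bench work takes. Stimulated cells change what they offer over hours or days. Responders can be steered by whatever is available on arrival, so an interval chosen for convenience may select the result.

This happens with the related receptor dectin-1. After a few hours of priming, most IL-17+ cells also make IFN-γ, whereas after two days most do not. The probable reason is that the DCs are slow to activate TGF-β, which suppresses co-production. I can't assume that Mincle shares that pathway or its pace. If it does, you would overestimate co-production and label your ligand accordingly, and neither solvent controls nor extra donors would warn you.

Before running it, build in a test of whether priming time reverses the phenotype. Seed some of each donor's DCs 48 h ahead of the T cells, and keep your 3 h arm. In extra 3 h wells, include 20 ng/ml active TGF-β1, which should cut the double-positive share of IL-17+ cells if a shortage underlies it. Because 48 h is borrowed from dectin-1, also measure active TGF-β with reporter cells at several times, including both times of mixing, and use that curve to judge whether you have waited long enough.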